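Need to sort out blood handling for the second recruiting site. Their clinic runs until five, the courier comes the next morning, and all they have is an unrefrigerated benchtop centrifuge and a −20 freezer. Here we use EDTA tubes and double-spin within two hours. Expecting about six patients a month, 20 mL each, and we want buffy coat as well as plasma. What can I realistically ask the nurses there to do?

I'd give them Streck Cell-Free DNA BCT tubes and have them send whole blood, with no spinning or freezing. These hold for several days at room temperature, so the morning courier is fine, and you can still take the buffy coat. You'll need about 12 tubes a month, plus spares.

Ask the nurses to do the following:

- Fill two 10 mL tubes completely, using a 21 gauge needle, and invert gently ten times.
- Label them and record the draw time.
- Keep them at room temperature, never in the fridge or freezer.
- Send them in insulated UN3373 packaging, and book Monday to Thursday where possible to avoid weekend delays.

On arrival, spin at 1,600 g for 10 minutes at room temperature, lift off the plasma and collect the buffy coat. Respin the plasma at 16,000 g for 10 minutes and store both at −80 °C, noting any hemolysis. Check your extraction kit's Streck instructions, as a longer proteinase K digestion is often needed.

If the protocol requires EDTA, their centrifuge will do. They would spin within two hours, freeze plasma and buffy coat separately at −20 °C and ship on dry ice, leaving you the hard spin after thawing. That's a lot to ask at closing time, though.

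Since tube type will differ by site, compare paired EDTA and Streck draws from a few of your own patients, or move both sites to Streck.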